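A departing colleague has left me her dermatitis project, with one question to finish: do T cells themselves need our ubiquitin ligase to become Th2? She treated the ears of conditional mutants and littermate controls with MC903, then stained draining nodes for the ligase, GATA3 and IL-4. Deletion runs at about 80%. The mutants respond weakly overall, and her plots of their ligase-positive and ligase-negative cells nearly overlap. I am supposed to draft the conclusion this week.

The usual move would be to treat the ligase-positive cells as internal controls and call the defect extrinsic, but that assumes they had a fair chance to differentiate. Developing Th2 cells rely on each other's IL-4. If four fifths cannot provide it, the remainder may stall too, and I would see overlapping plots even with a real intrinsic requirement.

What I can do today is set those undeleted cells against her treated littermates. If they are depressed, as I expect, my draft must say that the question is unresolved. I should also sort and genotype them, in case they are missing one allele or carrying leftover protein.

What I really need is a mouse with enough competent cells to get the response going. Cultures with added IL-4 would be quicker, but could bypass whatever the ligase does in vivo. That leaves mixed marrow chimeras.

I will reconstitute irradiated CD45.1 recipients with CD45.1/CD45.2 wild-type and CD45.2 mutant marrow at 1:1. With mutant share m and deletion efficiency d, I expect 1 − md = 1 − 0.5 × 0.8, or 60%, to be competent. I will make a wild-type-only group alongside and allow eight weeks or more before treating ears.

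My gates will be live singlets, CD4+ T cells, and then donor origin, with recipient cells removed. Ligase staining will keep undeleted cells from softening the mutant result. For each donor I want the GATA3+ IL-4+ percentage, plus the GATA3-high to GATA3-low ratio and IL-4 positivity in both gates, so I can tell failed differentiation from poor cytokine production.

The crucial check is whether wild-type cells in the mixture respond well against the wild-type-only group. Support for this approach is limited and the IL-4 explanation is unproven, so I cannot assume 60% is enough. If both donors stay weak, I will repeat with a smaller m.

Once that check passes, I will test the donors as pairs within each animal. A persisting mutant deficit lets me write "cell-intrinsic." Normal responses from both would point toward the environment in her original mice.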